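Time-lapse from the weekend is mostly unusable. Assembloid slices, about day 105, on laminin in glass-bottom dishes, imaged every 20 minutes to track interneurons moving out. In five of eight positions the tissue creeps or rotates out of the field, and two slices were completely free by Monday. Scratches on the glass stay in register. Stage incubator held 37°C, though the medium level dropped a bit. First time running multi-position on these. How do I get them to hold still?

The slices most likely weren't anchored well enough, and repeated stage moves worked them loose. Since the scratches stay in register, the tissue itself is moving, and laminin on bare glass is a weak hold for something that large. I'd attach them more firmly, restrain them, and slow the stage.

Coat the glass with poly-D-lysine or poly-L-ornithine at 0.1 mg/mL, rinse well, then add fresh laminin at 20 µg/mL. Plate 1 to 3 hours after cutting, since organoid slices this old can stick poorly after days of floating, and assembloids may do the same. Settle each slice in just enough medium to keep it wet for one to two hours in a humidified incubator, top up slowly, and allow two or three days before imaging. For restraint, a light harp or weighted mesh is best if you want cells migrating onto laminin. Otherwise, cover the slice with 20 to 30 µL of cold Matrigel and let it set for 30 minutes at 37°C before adding medium. Cells will invade the gel, so use it consistently across conditions.

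Reduce stage speed and acceleration to about a quarter, order the positions to minimise travel, and add a couple of seconds of settling time. Evaporation is probably secondary, but it raises osmolarity and can bring the meniscus down onto the tissue. Fill the humidifier, add water reservoirs around the dishes, and use a gas-permeable sealing lid.

Before committing another weekend, cycle through your positions continuously for 15 minutes, then try an overnight run. Jumps during the fast test implicate sloshing, whereas slow creep in a dish left stationary suggests poor attachment or tissue remodelling. If they still wander, culture them on membrane inserts in glass-bottom dishes and use a long working distance objective. That works particularly well for migration within the slice.

Some of this weekend's data may be recoverable. Rigid registration on the slice body in Fiji can correct translation and rotation while it remains in view, but only for cells inside the tissue. Track cells already on the glass in the original frames.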